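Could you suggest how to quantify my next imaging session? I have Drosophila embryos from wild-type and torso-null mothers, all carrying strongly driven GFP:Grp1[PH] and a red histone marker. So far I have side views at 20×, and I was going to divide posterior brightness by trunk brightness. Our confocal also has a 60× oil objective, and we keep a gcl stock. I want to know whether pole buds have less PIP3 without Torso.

At high expression, this sensor can stay bright at the poles without Torso, and even spread, perhaps by binding other lipids. Your posterior-to-trunk ratio could therefore hide or reverse a decrease. Measure single buds over time instead.

1. Glue embryos posterior down. At 60×, collect 20 µm stacks in 1 µm steps every 30 seconds.
2. Align on cycle 10 metaphase, keeping the preceding 300 seconds.
3. Segment buds and nuclei in 3D. Cytoplasm is the eroded bud minus its nucleus. Membrane is the dilated bud minus the eroded bud, keeping pixels above 105% of mean perinuclear cytoplasm.
4. Divide raw mean membrane by mean cytoplasm, and average buds within each embryo and frame.
5. Plot every frame, but prespecify metaphase for a Mann–Whitney test across embryos. GCL already degrades Torso in normal buds, so the gap is small and may be invisible a few minutes earlier.

Include gcl mutants as a high control, vary the threshold, and check geometry with a membrane marker. The supporting evidence is thin, so treat ratios as relative and recheck with weaker expression.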